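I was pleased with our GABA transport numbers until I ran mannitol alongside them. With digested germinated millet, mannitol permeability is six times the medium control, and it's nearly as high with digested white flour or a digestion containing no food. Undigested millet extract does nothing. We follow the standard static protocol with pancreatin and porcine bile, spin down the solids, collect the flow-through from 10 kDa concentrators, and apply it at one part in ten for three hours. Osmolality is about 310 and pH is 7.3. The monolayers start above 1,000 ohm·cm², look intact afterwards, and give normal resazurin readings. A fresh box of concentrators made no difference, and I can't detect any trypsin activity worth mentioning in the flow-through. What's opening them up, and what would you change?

Most likely it's digestive fluid components getting through the 10 kDa membrane, and I'd first try 3 kDa. The food-free digest points to the reagents or processing. Even with intact enzymes removed, 10 kDa filtrate at 1:10 can loosen junctions without affecting resazurin or appearance, whereas 3 kDa filtrate generally preserves the barrier. This doesn't hold in every lab, so check it with your blank. Bile is a plausible culprit, since the standard 10 mM could leave up to 1 mM on your cells. The tighter membrane may retain small micelles or enzyme fragments, but that is unproven, and bile salt monomers pass both.

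If you stop digestion with Pefabloc, that is the second suspect, since it also passes through and can damage the barrier. Concentrator preservatives come third. A fresh box would contain the same ones, although they're cleared if your harmless millet extract was filtered identically.

I'd proceed in this order:

1. Split blank and millet digests between 10 and 3 kDa units, spinning the latter at 4,000 × g for 60 minutes at 4 °C. Check GABA before and after filtration.

2. Run one diagnostic plate with those filtrates, medium, blank without bile, bile alone, inhibitor alone if used, and buffer spun through an unrinsed concentrator. Dilute them as usual, measure resistance at zero, one and three hours, and finish with mannitol.

3. Alongside, try the blank at 1:20, 1:40 and 1:80. Dilution is the simplest fallback if GABA remains measurable. Aim for mannitol permeability within the medium control's normal range and resistance above about 80 to 90 percent of its starting value, corrected for the change in medium wells.

4. If 3 kDa isn't enough, bile is responsible and dilution costs too much signal, reduce it to about 1 to 2 mM during digestion. GABA doesn't need micelles, but confirm that its release is unchanged and report the modification. To retain the standard digestion, remove bile afterwards with cholestyramine and check GABA recovery with a spike.

5. If the inhibitor is responsible, omit it and rely on chilling and prompt ultrafiltration. Prerinse the concentrators with water and then buffer in every case.

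Treat the existing GABA numbers as unreliable, because such a small, polar molecule will take the same leak as mannitol. In the repeat, include mannitol in every insert and compare pure GABA in buffer with GABA spiked into blank digest. Measure GABA in the unspiked blank too, and use an apical pH near 6 if you want to capture uptake through the proton-coupled transporter PAT1.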